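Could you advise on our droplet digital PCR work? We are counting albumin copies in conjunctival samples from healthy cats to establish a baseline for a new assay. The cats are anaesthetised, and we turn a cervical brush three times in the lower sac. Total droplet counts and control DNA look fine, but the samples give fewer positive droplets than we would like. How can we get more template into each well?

The copies you count come only from cells that were reached, detached, retained and then released into the extract. Bristle stiffness mainly serves detachment, so a rougher tool can deliver less, even in a motionless cat.

Try a small, soft flocked swab, which may give you about five times as much template. Since performance depends on the model and extraction kit, verify this by randomising swab and brush between each cat's eyes. Keep volumes identical, calculate ln(swab copies/brush copies) per cat, and exponentiate the mean and its confidence limits. Switch if that interval lies above one.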